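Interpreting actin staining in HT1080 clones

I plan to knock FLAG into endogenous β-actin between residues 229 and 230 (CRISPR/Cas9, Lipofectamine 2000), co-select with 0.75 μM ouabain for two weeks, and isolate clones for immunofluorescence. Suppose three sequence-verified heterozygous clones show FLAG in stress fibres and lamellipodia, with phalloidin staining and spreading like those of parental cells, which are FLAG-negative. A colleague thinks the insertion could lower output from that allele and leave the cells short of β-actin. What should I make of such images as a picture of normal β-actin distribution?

I start with what each stain responds to. Anti-FLAG reports accessible tag on protein from the edited allele, while phalloidin reports filaments of any actin isoform. The FLAG-negative parental cells make antibody cross-reaction or phalloidin bleed-through unlikely, provided they were stained and imaged alike. If the tagged actin could not polymerise, I would expect diffuse signal or aggregates against a normal phalloidin pattern. FLAG along stress fibres and in lamellipodia is therefore good evidence of incorporation.

Could the cells be short of β-actin, as the colleague suggests? An insertion could reduce folding efficiency or stability, and γ-actin could compensate without phalloidin revealing it. But these clones retain an unedited allele, and the edited one clearly makes protein. Assuming two equally active copies, halving its output would remove roughly a quarter of the β-actin and a smaller share of total actin, before any feedback on synthesis. To mislead me about location, the shortage would have to reorganise the cytoskeleton, and normal fibres and spreading in three clones argue against that. A modest reduction would mainly dim the FLAG signal.

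I also wonder whether the tag could be hidden or disfavoured in some filaments. Residues 229 and 230 lie in an exposed part of subdomain 4, and the tag avoids the processed N-terminus. Seeing it in both contractile bundles and branched networks argues against major exclusion, although smaller differences in access or incorporation could affect their relative brightness.

I would take these images as a credible qualitative picture of normal β-actin distribution in HT1080 cells, with the protein in stress fibres and lamellipodia. Reduced output from one allele is possible but unlikely to change that reading. An isoform-specific western blot would be needed only if I also wanted to claim that β-actin abundance is unchanged.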